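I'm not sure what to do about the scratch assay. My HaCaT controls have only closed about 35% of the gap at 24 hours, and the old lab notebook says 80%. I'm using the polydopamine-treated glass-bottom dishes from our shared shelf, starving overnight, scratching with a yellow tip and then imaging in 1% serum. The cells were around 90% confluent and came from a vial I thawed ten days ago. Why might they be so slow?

The likeliest reason is that you're starving a monolayer that isn't quite confluent, then keeping it in very little serum. HaCaT cells close gaps as a sheet and depend strongly on growth factors, so 35% in 1% serum is plausible for healthy cells. Check whether the notebook's 80% came from the same serum level, surface and gap width.

These are the causes I'd consider, in order:

1. The cells are too sparse and too starved. Grow them to full confluence and wait another day, then shorten starvation to 2 to 6 hours. If 1% serum is still too slow, try 2 to 5%.
2. The surface differs. Closure on plastic may not carry over to coated glass, the shared dishes may vary in age and preparation, and the tip can scrape away coating and deposited matrix. Try freshly coated dishes, or a removable silicone insert to leave the surface intact. Even fresh polydopamine can slow division and possibly migration while strengthening attachment. This varies between labs and may not apply to HaCaT, so check against uncoated glass.
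3. Your scratches are wider. The same advance that closes 80% of a 400 µm gap closes only 35% of a 900 µm one. Measure your existing images and compare edge speed in µm per hour.
4. The cells or imaging conditions are off. Ten days is usually enough recovery, but test for mycoplasma if growth is sluggish. If dishes stay on the microscope, check temperature, CO2 and evaporation, and compare with one left in the incubator.

I'd run one fully confluent comparison of shelf dishes against uncoated glass and tissue culture plastic, each in 1% and 10% serum, in duplicate. Rinse off debris after scratching and image marked positions at 0, 8 and 24 hours. Recovery in 1% on all surfaces points to confluence or starvation, recovery only in 10% points to serum, and recovery only on plastic implicates the glass dishes. If only the coated dishes lag, switch to uncoated or collagen-coated glass. If everything is slow, thaw an earlier passage.

Higher serum also drives proliferation, so if you adopt it, pretreat with mitomycin C at about 10 µg/ml for two hours and wash it out before scratching.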